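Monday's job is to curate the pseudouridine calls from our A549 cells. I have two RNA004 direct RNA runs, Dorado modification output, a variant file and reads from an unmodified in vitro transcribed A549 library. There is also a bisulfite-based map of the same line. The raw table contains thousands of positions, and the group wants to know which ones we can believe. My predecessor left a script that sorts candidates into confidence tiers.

First I need to see whether that script demands U-to-C mismatch or adds Cs to the modified count. Both must go. RNA004 can leave only a few percent mismatch at a fully modified site, and Cs may be variants or mismapping.

After removing variants, I'll require 20 valid reads, meaning reference matches classified as modified or canonical. My score will be modified/valid minus the false-positive rate for that centred 9-mer in the unmodified library, processed identically. Sites reaching 20% stay, ranked by score.

I'll mark thin coverage, low complexity and putative modifications within five bases as uncertain. Strong mismatch with little Dorado signal needs separate testing. For expected chance hits, I'll multiply the binomial probability of passing by the positions screened, remembering that this misses systematic errors.

Passing sites supported by the bisulfite map get high confidence. Absence from it doesn't prove an artefact, and agreement between my runs isn't validation.

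Other groups' results are mixed and the synthetic evidence is narrow, so I'll test our favourite sites with matched modified and unmodified oligonucleotides.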